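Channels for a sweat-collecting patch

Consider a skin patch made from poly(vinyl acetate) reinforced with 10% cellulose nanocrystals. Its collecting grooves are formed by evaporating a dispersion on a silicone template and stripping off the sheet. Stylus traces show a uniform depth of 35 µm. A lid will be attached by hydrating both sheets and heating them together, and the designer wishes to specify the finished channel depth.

The traces were taken before hydration and heating, which can remove half or more of an as-cast groove's depth. To preserve the shape, press the dried sheet while it is still on its template, between PTFE sheets at 90 °C for one hour, and press the lid on its slab. Use the lightest pressure that survives sealing. Then specify the depth from cross-sections of sealed patches. These conditions come from a 15% composite, so verify them at 10%. Any implanted version also needs narrow channels, around 50 µm wide, to resist collapse.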